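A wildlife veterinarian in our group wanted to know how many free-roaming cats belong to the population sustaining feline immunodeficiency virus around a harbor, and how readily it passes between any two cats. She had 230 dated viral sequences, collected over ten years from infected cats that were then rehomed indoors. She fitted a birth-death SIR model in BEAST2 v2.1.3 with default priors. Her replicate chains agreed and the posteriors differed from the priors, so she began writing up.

Most people would start with this fit and trust those diagnostics. Yet both checks can pass while population size N is about five times too high and per-pair transmission β about ten times too low. Early growth depends on βN, so the errors partly cancel, although their direction remains unexplained.

She should keep BEAST2 for removal and sampling rates, where it is more accurate, and cross-check N and β through approximate Bayesian computation:

1. Infer a bifurcating maximum-likelihood tree, then root and time-scale it using the capture dates.
2. Generate about ten trees for each proposed parameter set, randomly pruning each to 230 tips.
3. Ladderize all trees and divide each tree's branch lengths by their mean.
4. Compute the tree-shape kernel K by adding Δ = λ·exp(−d²/σ)·(1 + Δleft)(1 + Δright) over all pairs of internal nodes, one from each tree. Here d² sums squared differences between corresponding child branch lengths, and Δleft and Δright score the corresponding children. Δ is zero for tips or mismatched child configurations. Begin with λ = 0.35 and σ = 2. Imbalance statistics are poor substitutes.
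5. Average K(A,B)/√[K(A,A)K(B,B)] across the simulations to get k, so that a chance match cannot stall the chain.
6. Accept moves with probability min(1, exp[2(k_new − k_old)/τ]). Include prior and proposal ratios unless priors are uniform and proposals symmetric.
7. Continue for about 10,000 steps, setting τ = 0.01 + 0.01·exp(−0.0025t) at step t. Reduce τ if scores barely vary.
8. Plot N against β for both methods. Comparable products, with more cats and lower transmission under BEAST2, match the bias.

This advice rests mostly on idealized conditions, and results elsewhere are mixed. She should measure both pipelines' errors on simulated alignments resembling hers instead of applying fixed corrections. Both also assume even mixing, which territorial cats may violate, along with constant sampling, no transmission after sampling, and branching at transmission times.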